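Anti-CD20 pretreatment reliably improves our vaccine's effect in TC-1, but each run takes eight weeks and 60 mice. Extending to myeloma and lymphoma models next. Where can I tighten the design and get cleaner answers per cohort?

The biggest gain is separating host B cell depletion from direct tumor killing. TC-1 lacks CD20, but B lymphomas such as A20 express it, and antibody lingers for weeks after pretreatment.

1. Stain each line with your treatment clone first. Myelomas are usually negative, so start there. For lymphoma, use a CD20 knockout derivative, or a T lymphoma such as E.G7-OVA if the lineage and antigen are flexible.

2. Pilot take rate and vaccine dose with about five mice per condition. Aim for partial protection from vaccine alone, leaving room to see improvement.

3. Keep four arms: control, anti-CD20, vaccine and combination, with matching isotype and adjuvant controls. Size them from your TC-1 variance and the pilot. If combination versus vaccine is the primary comparison, 12 in each of those and six in each of the others is a reasonable starting point, totaling 36. Claiming synergy needs an interaction test and more mice.

4. Confirm depletion before vaccination using CD19, since CD20 will be masked. Check spleen and nodes in the pilot, because blood overstates depletion and efficiency can change with strain.

5. Use one prespecified endpoint, such as growth rate through day 21 to 28, analyzed with a mixed model. Randomize within cages and measure blind. Reanalyze your TC-1 runs with earlier cutoffs to see how many weeks you could drop, and reserve survival for the confirmatory run.

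6. Get more from each mouse. Bleed about a week after boosting for tetramer or cytokine staining, and follow disseminated myeloma by serum paraprotein. Luciferase imaging also works, but the reporter can be immunogenic.

Before committing, consider whether the new vaccines depend on antibody, as idiotype vaccines can. Pretreatment could then remove the protection, so I'd add an arm depleted after vaccination.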